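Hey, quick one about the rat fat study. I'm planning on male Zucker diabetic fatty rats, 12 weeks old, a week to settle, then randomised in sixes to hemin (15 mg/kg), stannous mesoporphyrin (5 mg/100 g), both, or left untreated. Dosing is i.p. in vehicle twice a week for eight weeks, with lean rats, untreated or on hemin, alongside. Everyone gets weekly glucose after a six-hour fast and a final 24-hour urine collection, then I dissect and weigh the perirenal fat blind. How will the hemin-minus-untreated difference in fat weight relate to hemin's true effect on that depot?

If I imagine this comparison giving the wrong answer despite good-looking controls, I end up at the injections. The hemin rats get sixteen doses of vehicle and the untreated rats get none, so the difference includes any effect of solvent and needle stress. The lean pair has the same gap, and blind dissection can't reveal it.

How large is that likely to be? To shift a fat depot appreciably, the procedure would need to alter food intake or glucose control for weeks. Two brief injections a week are a mild disturbance to strongly hyperphagic rats, and every group is already handled, fasted and bled weekly. My rough guess is a few percent of depot weight, probably less than the scatter among six rats.

I also wonder about local irritation, since hemin is usually dissolved in alkali. A caustic vehicle could inflame the abdomen and suppress eating, but a diluted solution brought near physiological pH is unlikely to. I would check the pH and look for adhesions at dissection. The mesoporphyrin groups offer a partial check because they are injected too: if the blocker abolishes hemin's effect, injection alone is a poor explanation.

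So I expect hemin minus untreated to approximate the true effect of this hemin regimen on perirenal fat, in both direction and size, within sampling error. Strictly, it includes a small injection effect, which giving the controls vehicle would remove, but that would only change my reading if the difference were itself just a few percent.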